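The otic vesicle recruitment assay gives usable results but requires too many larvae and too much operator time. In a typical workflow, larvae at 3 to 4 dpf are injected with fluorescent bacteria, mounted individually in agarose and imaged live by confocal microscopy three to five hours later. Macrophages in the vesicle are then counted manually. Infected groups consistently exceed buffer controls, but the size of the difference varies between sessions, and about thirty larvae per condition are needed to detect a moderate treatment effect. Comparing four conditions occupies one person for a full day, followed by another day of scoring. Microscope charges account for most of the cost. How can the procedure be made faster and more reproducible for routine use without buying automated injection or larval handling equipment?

The biggest saving is to fix larvae at one time after injection and image them in batches. Live imaging across a two-hour window adds variation while recruitment is still changing.

1. Standardise the input. Inject at 3 dpf, because at 4 dpf macrophages tend to gather around the vesicle and enter less readily, so inside counts can understate recruitment. Check whether your weaker sessions used older larvae. Use a consistent bacterial growth phase and density. Calibrate each needle to 1 nl, and plate drops before and after each session.
2. Inject larvae lined up in agarose grooves, alternating conditions in small timed batches. Reject missed or leaking injections immediately.
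3. Fix each batch at four hours in 4% methanol-free formaldehyde overnight at 4°C. Wash, keep dark and image within a week, having checked that your reporter survives.
4. Replace individual mounting with rows in a moulded agarose tray. Try widefield or stereoscope counting, which often suffices for small cell numbers. If cells overlap, use cropped confocal stacks at 4 to 5 µm steps with saved positions.
5. Score blind within a fixed anatomical boundary, using a Fiji macro with manual spot checks. If you must use 4 dpf, image and count the vesicle plus a surrounding band, fixing its width in a pilot against buffer controls.

Validate the cheaper readout against confocal counts on about thirty larvae spanning weak to strong responses. Include buffer and infected vehicle controls every session, and analyse session as a block. Reduce group sizes only once the new variance supports it, since low counts are inherently noisy. Keep live confocal imaging for questions about speed or directionality.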